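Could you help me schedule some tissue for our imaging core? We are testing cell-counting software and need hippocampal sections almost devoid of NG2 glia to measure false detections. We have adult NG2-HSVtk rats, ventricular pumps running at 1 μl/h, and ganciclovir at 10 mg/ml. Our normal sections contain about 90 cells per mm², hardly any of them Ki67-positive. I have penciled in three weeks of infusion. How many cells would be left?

Probably almost none, and two days should be enough. Your Ki67 staining describes undisturbed tissue. Once killing starts, neighboring NG2 glia divide to fill the gaps, apparently making virtually all of them susceptible in quick succession.

Your pumps deliver 10 × 1 × 24 = 240 μg daily. Expect roughly 15% to remain after one day, or around 14 cells per mm² with considerable variation. After two days, expect under 1%, or less than one cell per mm².

Collect at 48 hours with the pump still running, and use hippocampus near the ventricle on the infused side. Establish the true count by hand, requiring both NG2 and Olig2, because pericytes and plentiful debris could fool your software. Check that Olig2-positive, NG2-negative cells have not increased, which would suggest that cells merely lost the marker. Expect inflammation and heavy neuronal loss to alter the background too.

Not every laboratory gets the same depletion, so try a few animals first, alongside vehicle controls and drug-treated wild types.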